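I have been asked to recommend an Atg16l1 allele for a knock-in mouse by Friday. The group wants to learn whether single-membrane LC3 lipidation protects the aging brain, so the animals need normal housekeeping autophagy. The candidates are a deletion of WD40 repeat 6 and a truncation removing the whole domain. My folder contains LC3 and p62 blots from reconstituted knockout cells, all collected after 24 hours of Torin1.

I cannot choose from these blots. Losing one repeat breaks the propeller, should essentially abolish canonical lipidation, and can block FIP200 binding despite an intact site. Truncation is milder, but this endpoint could conceal hours of delay and poor basal turnover, confounding any aging phenotype. I will propose K490A, pending checks in expression-matched lines against full-length rescue. I need LC3-II with bafilomycin minus without at 0, 1, 3, 6, 12 and 24 hours, plus untreated long-lived protein degradation. Labs disagree about truncation, so we should test mouse cells before ordering animals.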